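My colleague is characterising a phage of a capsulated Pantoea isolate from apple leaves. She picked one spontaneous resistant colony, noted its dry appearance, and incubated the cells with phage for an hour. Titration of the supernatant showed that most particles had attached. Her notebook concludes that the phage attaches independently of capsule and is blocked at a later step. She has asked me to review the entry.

The conclusion is premature, since a dry colony can still carry high-molecular-weight polysaccharide. Such cells may take up most phage over an hour, whereas another dry, resistant mutant takes up next to nothing. She should add two different capsule knockouts, compare adsorption at 10 and 60 minutes at equal densities, and run cell-matched extracts beside the parent's on an alcian blue gel. Attachment without detectable polymer would support her, while attachment that tracks large polymer would implicate the residue. The evidence comes from Klebsiella and is inconsistent, so she must test whether it applies to Pantoea.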